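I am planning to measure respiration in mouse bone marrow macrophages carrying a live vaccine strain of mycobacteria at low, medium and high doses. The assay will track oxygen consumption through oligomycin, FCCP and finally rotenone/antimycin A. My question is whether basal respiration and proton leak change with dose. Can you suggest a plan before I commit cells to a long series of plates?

Both numbers come from subtracting the last reading of the run from earlier ones, which assumes that background oxygen use stays steady. In human macrophages heavily infected with live Mycobacterium tuberculosis, prior FCCP inflates that last reading, enough to make basal respiration and leak negative. For your mouse cells and vaccine strain, I'd call it just a suspicion, though one I'd spend a plate on.

Run uninfected and highest-dose cells together. Give all wells oligomycin, give half of each group FCCP and half vehicle, and finish with rotenone/antimycin A. Compare the final rates with each other and with baseline.

If FCCP and vehicle wells agree and end below baseline, the ordinary subtraction is right. If FCCP wells end higher, give every dose and the uninfected control their own FCCP-free wells. Subtract those wells' final rate from baseline for basal respiration, and from the post-oligomycin rate for leak.

Run that single plate first, and let it settle the layout of the series.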